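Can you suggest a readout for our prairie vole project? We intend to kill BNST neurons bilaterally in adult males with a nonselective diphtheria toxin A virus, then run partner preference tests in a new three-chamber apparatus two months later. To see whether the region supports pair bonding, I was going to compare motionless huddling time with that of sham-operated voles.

Check for seizures before trusting huddling time. Nonselective ablation of this region with diphtheria toxin A causes seizures in mice. Whether voles share that vulnerability is an open question for your project, and post-seizure stillness could resemble huddling. Film both groups through a new-cage transfer at testing age, score seizures blind on the modified Racine scale and investigate unexplained deaths. If you see twitching, clonus, falls or unaccountable immobility, try synchronized video and EEG first, in a subset of each group during the preference test and transfer. Hold off on any pair-bonding claim until that assessment is done.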